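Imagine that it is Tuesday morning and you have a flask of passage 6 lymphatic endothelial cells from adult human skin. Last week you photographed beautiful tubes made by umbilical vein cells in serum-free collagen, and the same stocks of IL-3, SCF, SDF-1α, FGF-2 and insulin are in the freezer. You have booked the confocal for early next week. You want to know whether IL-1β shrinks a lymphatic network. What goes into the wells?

Most of us would reuse last week's medium. With these cells, that gives you mainly cords, hardly any lumens, and structures that look as though they are unraveling. You would have few tubes to challenge. The cells may pull too hard or have regression signals switched on, although nobody has proved it.

So write down four names: forskolin, IBMX, SB239063 and tubacin. They go in today, with the first feed.

Put two million cells per milliliter into collagen I at 2.5 mg/mL, and wait half an hour. Meanwhile, take Medium 199 and add Reduced Serum Supplement II, which supplies insulin. Add 50 ng/mL of FGF-2 and 40 ng/mL apiece of the other three factors. Now raise cyclic AMP with 10 µM forskolin and 100 µM IBMX. Inhibit p38 with 10 µM SB239063, and HDAC6 with 10 µM tubacin. Feed immediately, reserving some wells for factors alone, and start your time-lapse, so you can tell whether tubes collapsed or never formed.

Between Thursday and Friday, you should see vacuoles giving way to open, branching tubes. Notice that we used no VEGF-C and no phorbol ester.

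On Thursday morning, replace the medium, drugs included, and add IL-1β to your test wells. Give other wells TNFα and IFNγ, both at 10 ng/mL, with thrombin at 1 µg/mL, to show that you can detect regression. Fix on Friday morning. Stain for CD31, look for real holes in confocal cross-sections, and measure tube area at locations you picked in advance.

Expect no regression from IL-1β. Does that make the cells insensitive? Perhaps, but your drugs could be shielding them. To find out, remove the drugs at 48 hours and compare gels with and without the cytokine.

Finally, all this rests largely on one laboratory's pictures and movies. We don't know that every drug is necessary, or that the tubes outlast Friday, so test either assumption before relying on it.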